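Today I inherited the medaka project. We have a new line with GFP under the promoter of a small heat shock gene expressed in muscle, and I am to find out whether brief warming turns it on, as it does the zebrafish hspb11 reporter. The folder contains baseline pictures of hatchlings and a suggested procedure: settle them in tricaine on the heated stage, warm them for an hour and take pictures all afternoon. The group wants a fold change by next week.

I must keep the fish unanesthetized while I warm them, and immobilize them only for the final pictures. In zebrafish embryos, mild heat appears to induce the hspb11 reporter by making muscle overactive, and routine tricaine during that single hour removes the response. If our promoter works similarly, the suggested procedure would give me sharp pictures and a false negative.

I don't know that it does. The zebrafish evidence is narrow, covering one line, one anesthetic and one heating regimen, so I need to test this in medaka.

I'll set up four groups of 20–30 siblings: warm without drug, unwarmed without drug, warm with tricaine and unwarmed with tricaine. The zebrafish conditions are one hour at 37 °C and about 640 μM tricaine. I'll start there, after checking that the temperature and dose suit our hatchlings.

Small wells will keep individuals apart while leaving room to move. I'll watch whether warming really increases their activity. Afterward, every group gets the same rinse and 4–5 hours at rearing temperature. Then I'll anesthetize them, lay them on their sides and measure the same trunk region with fixed camera settings.

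I need two ratios, each being the warmed mean divided by the unwarmed mean under the same drug condition. The drug-free ratio is the fold change I'll report. If it exceeds one while the tricaine ratio stays near one, our line behaves like the zebrafish reporter. If both rise equally, anesthesia isn't an obstacle here. If neither rises, I'll revisit temperature and timing before judging the line.

Before claiming that activity is the cause, I'd want an independent way of paralyzing the fish, since tricaine may do other things. I also couldn't rule out Hsf1. Any question of muscle damage needs a separate look at birefringence, because brightness won't answer it.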